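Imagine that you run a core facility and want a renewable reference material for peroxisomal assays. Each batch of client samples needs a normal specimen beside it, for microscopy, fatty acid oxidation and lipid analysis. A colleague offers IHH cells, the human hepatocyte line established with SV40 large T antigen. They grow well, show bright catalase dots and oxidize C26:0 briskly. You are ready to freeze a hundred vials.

Bank control skin fibroblasts as your normal reference instead. IHH cells lack the import receptor PEX7, stranding PTS2-targeted enzymes in the cytosol. Their phytanic acid α-oxidation and plasmalogens are so reduced that deficient samples could pass as healthy. Catalase travels by PTS1, and β-oxidation is preserved, so neither warns you. This knowledge comes from one stock, so check yours by looking for diffuse thiolase beside punctate catalase. Could you bank HepG2? For PTS2 imaging and α-oxidation, you could. Its plasmalogens can be very low, however, so measure them against fibroblasts before trusting them.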